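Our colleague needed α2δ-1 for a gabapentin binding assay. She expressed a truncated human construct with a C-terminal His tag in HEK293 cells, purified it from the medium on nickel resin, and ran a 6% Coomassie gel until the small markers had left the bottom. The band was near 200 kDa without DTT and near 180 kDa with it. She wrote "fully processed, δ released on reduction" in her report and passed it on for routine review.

The gel does not support "fully processed". Her reasoning is understandable, since reduction normally slows a single chain and a faster band suggests a departed partner. However, this secreted construct can make the same downward move while mostly uncleaved. The cause is unknown, and the resemblance to the size of δ is no proof. She needs to find out whether the 180 kDa band still carries the C-terminus and whether reduction really removes mass.

She should first calculate the expected loss from her construct. Truncated δ contributes about 11 kDa, plus its glycans and her tag.

Next comes the most informative step, an anti-His blot of reduced and unreduced samples. Her tag is on the piece that would leave, so strong signal in the reduced main band indicates uncleaved protein. She should use a gradient gel and stop it early, because free tagged δ runs near 25 kDa and would have been lost from her first gel. Weak signal there with a strong upper band would suggest minor cleavage.

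She should then split the same preparation, treat half with 10 mM DTT overnight at 4 °C, desalt both halves, and acquire linear-mode MALDI-TOF spectra in sinapinic acid. The quantity to calculate is unreduced mass minus reduced mass. It will be near zero for a single chain and near the predicted loss for cleaved protein. Sequence mass is an unsuitable reference because glycans probably add tens of kilodaltons.

The two tests should agree. If the blot shows δ leaving but the mass holds steady, reduction may have been incomplete, and she should repeat it under denaturing conditions. Neither test justifies an exact cleaved fraction.

Meanwhile, her report should list both apparent sizes and read "probably mostly uncleaved, possibly with a small cleaved fraction, pending direct testing". The assay can proceed, since uncleaved preparations still bind gabapentin.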